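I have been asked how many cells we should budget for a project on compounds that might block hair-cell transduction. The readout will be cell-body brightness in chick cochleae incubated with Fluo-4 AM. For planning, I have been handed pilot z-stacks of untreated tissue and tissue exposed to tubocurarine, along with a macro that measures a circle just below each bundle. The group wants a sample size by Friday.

My answer will depend on the square of the effect size, so I need to trust that number first. The macro samples exactly where mitochondria and vesicles seem to hold on to ester-loaded dye. That light persists when transduction is blocked, and short loading at room temperature does not get rid of it.

With a trapped share f, a cytosolic ratio r is recorded as f + (1 − f)r. If half the light is trapped, the apparent drop is halved, and at the same scatter I would request four times too many cells. I might even declare the assay useless.

I will therefore remeasure the pilot in the lower half of each cell. After checking that the somata are not saturated, I will reslice along their long axes and plot bundle-to-base profiles for several untreated and blocked cells. My boxes will run from the soma's midpoint to just inside its base. If the puncta extend past the midpoint, I will start lower in every group. Bundles will get their own measurement.

I will drop glaring, extruding cells and those with splayed bundles, going by morphology because the blocker also dims healthy cells. Then I will divide each box's mean intensity by the matched untreated mean. A full block should remove half or a little more of the basal signal. If only the bundles dim, I will look for puncta in my boxes.

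For 80% power at a two-sided 5% level, I can use n ≈ 16s²/d² per group, where s is the standard deviation and d is the drop, both relative to control. I will take both from the new measurements, then allow for partial blockers and for cells within one cochlea not being independent. The evidence for trapping is indirect, so I will repeat the profiles whenever our loading conditions change.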